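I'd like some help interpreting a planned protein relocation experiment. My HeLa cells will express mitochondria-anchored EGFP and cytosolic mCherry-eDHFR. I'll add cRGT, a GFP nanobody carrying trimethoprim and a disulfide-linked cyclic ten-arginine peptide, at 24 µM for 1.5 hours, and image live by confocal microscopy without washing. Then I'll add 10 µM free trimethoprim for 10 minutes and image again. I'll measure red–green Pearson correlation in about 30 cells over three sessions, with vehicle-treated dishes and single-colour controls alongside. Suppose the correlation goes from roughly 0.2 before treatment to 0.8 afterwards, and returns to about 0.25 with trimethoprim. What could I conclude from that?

The cyclic arginine peptide carries cRGT into cells and is released by cytosolic reduction. The nanobody then binds mitochondrial EGFP while its trimethoprim captures eDHFR, and free trimethoprim competes that link away.

Could toxicity at 24 µM mimic this? Trimethoprim inhibits human DHFR very weakly, and 1.5 hours is short for antifolate effects. Arginine-rich peptides can stress membranes, but rounding, leakage or aggregation would not reverse within ten minutes of adding a competitor while the conjugate is still present.

You could therefore conclude that cRGT reaches the cytosol of living cells and recruits mCherry-eDHFR to mitochondrial EGFP through specific trimethoprim binding, and that this recruitment is rapidly and almost completely reversible.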